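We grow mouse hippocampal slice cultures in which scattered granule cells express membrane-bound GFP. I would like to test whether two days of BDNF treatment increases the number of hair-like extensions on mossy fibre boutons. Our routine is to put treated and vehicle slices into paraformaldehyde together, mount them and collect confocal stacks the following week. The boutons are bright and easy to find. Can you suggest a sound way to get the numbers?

Start with living slices, and make your routine earn its place. The warning comes from adult Drosophila s-LNv terminals, whose plentiful bouton filopodia vanish with fixation while overall form survives. Mossy fibres need not behave that way, but a bright bouton does not prove that its thinnest extensions remain.

Transfer one slice at a time to oxygenated recording solution, alternating BDNF and vehicle. Acquire fast, gentle GFP stacks with a high-aperture dipping objective. Use spare slices to learn how long imaging can continue before axons bead or counts shift. Hold temperature and reporter expression constant, as either could change terminal remodelling.

Next, fix some imaged slices from each condition and relocate the same boutons. Calculate retention as the count after fixation divided by the count before it. If retention is low or unequal, use only live counts, because processing could conceal or mimic a BDNF response.

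Have someone unaware of treatment score boutons and filopodia separately, and summarise by animal. Verify any major change in arbor shape with cytosolic GFP, accepting that it may miss the finest processes.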